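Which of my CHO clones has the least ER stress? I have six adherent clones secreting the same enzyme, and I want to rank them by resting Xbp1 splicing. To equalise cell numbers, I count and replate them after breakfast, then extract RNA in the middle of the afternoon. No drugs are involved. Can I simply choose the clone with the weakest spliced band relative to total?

Seed them at least 24 hours before collecting RNA, on identical plastic, and keep them subconfluent. Replating alone can induce splicing, so your ranking might reflect how each clone spreads. In MC3T3-E1 cells, this response peaks around six hours, clears by 24 and occurs even without trypsin. Whether CHO cells share it needs checking. Compare each clone's spliced/(spliced + unspliced) fraction with that of a subconfluent culture of the same clone left undisturbed for about 48 hours. If it is higher, wait longer before ranking them.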